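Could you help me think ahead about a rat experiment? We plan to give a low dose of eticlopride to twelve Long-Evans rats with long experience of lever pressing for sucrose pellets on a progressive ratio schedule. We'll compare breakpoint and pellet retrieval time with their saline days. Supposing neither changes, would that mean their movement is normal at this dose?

That alone wouldn't show it. In well-trained male mice on touchscreens, sulpiride can cut activity without detectably changing breakpoint or latencies. Treat that as a risk to check with your rats, levers and antagonist.

Record front and rear beam breaks per minute during the task. Express both rates, breakpoint and retrieval time as each rat's percentage change from saline, then compare the changes with confidence intervals. If only the beam rates clearly decline, report lower activity with no detected performance change at that dose and delay.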